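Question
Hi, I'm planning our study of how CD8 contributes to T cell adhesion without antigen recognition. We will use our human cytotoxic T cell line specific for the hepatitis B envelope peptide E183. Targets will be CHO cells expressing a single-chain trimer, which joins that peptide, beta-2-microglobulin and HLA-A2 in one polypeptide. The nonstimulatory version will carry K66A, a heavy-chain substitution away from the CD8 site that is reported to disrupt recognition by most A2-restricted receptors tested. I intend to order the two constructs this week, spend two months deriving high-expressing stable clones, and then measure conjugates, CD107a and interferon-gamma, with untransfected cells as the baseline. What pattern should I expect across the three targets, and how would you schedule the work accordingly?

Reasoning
The expected pattern is strong conjugation, CD107a and interferon-gamma with the wild-type trimer, modest adhesion without activation with K66A, and background with untransfected CHO cells. That expectation depends on K66A abolishing recognition by this particular line, which has not been measured.

Disruption of most receptors leaves room for exceptions. The mutant still presents the cognate peptide, and a receptor that draws its binding energy mainly from that peptide or other helix residues could tolerate losing lysine 66. A line may also contain several clonotypes. Even a large affinity loss might be insufficient, because cytotoxic T cells can respond to a handful of complexes, while high-expressing clones will display many thousands with the peptide tethered and CD8 binding intact. Residual recognition would then activate integrins and produce conjugates that resemble antigen-independent adhesion. CD8 blockade would not distinguish the explanations, since it would inhibit both.

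Other concerns are weaker. Direct loss of CD8 binding is unlikely given the position of the substitution. Poor surface expression would become obvious during clone selection. Reactivity to hamster molecules is covered by the untransfected baseline. Only residual recognition could remain hidden for two months and then invalidate the central comparison.

The wild-type trimer should therefore be strongly positive and untransfected cells negative, both with good confidence. K66A could fall anywhere between them, including full activation. A truly unrecognized trimer would probably give little adhesion above baseline, because CD8 alone binds class I weakly.

This week's order should include a third trimer carrying an irrelevant A2-binding peptide on the unmutated heavy chain. As soon as the plasmids arrive, all three should be transfected transiently and tested against the line for CD107a and interferon-gamma at comparably high surface A2. That takes about a week, while stable selection begins in parallel. K66A goes forward to cloning only if it is as silent as the irrelevant-peptide trimer while the wild type stimulates. Otherwise, the irrelevant-peptide construct becomes the nonstimulatory target, with little time lost.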